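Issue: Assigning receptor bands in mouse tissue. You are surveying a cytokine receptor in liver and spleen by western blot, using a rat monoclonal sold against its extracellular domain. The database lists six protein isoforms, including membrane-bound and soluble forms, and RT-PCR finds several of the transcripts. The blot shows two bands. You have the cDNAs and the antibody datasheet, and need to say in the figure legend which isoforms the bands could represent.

Obtain the exact boundaries of the immunogen and compare all of it with every isoform's protein sequence. Ask the supplier if necessary. A fragment described as "extracellular domain" can include alternatively spliced residues, so trusting that description may lead you to declare an undetectable isoform absent.

1. Translate the cDNAs, reconcile old and current names, and collapse identical proteins into one entry. Six names may represent fewer proteins because some transcripts differ only in untranslated regions.
2. Split the alignment with the immunogen into blocks according to which proteins share them. Include short shared portions of otherwise different tails.
3. Score proteins containing every block as expected positives. Score those containing only some as uncertain.
4. Express each distinct protein separately with a tag, and include empty vector. Keep tags out of signal peptides and other pieces removed during maturation. For a GPI-anchored form, try just before the anchor signal.
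5. Collect both cells and medium. Soluble forms may be mostly outside the cells, anchored forms can be released, and processing can change their sizes. Dilute medium may need concentrating.
6. Apply the rat monoclonal and rabbit anti-tag to the same membrane, with separate fluorescent secondaries. Superimposed bands establish recognition. A band carrying only tag signal identifies a protein the monoclonal misses. Confirm it with an antibody against a region common to all forms.
7. Find the block present in every recognized protein and absent from every missed one. Use it to predict any forms you have not tested.

In the legend, list the recognized proteins compatible with each band, allowing for the tag's mass, and state which forms the blot cannot report. Call the epitope inferred until deletion or peptide competition confirms it. If every form reacts, you can narrow it only to their shared sequence. Binding that depends on folding or modification can also upset the assignment.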